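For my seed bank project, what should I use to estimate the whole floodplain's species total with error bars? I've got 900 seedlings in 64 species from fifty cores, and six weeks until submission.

Use Chao2, which estimates richness from how many species occur in just one or two cores. Your fifty cores are enough for it, and the analysis takes an afternoon.

Make a presence/absence matrix with species as rows and cores as columns. In R's iNEXT package, run iNEXT(list(x), datatype = "incidence_raw", endpoint = 100). This gives the estimate with a 95% interval, plus an accumulation curve to twice your effort, which makes a good figure. Cores are the right unit because seeds are clumped, so treating 900 seedlings as independent would overstate your precision.

Present the result as an estimated minimum for the germinable seed bank at the depth and season sampled. The floodplain's true total may exceed the upper limit, especially if you missed habitats or some seeds stayed dormant. If very few species occur in exactly two cores, Chao2 becomes unstable, so add the first-order jackknife from specpool in vegan (with cores as rows) and lead with the extrapolation to 100 cores.

I wouldn't collect more cores, since germination would use up your six weeks. Spend the time checking the species found only once or twice, and grow on any unidentified seedlings, because those records drive the estimate. If you kept control trays, use them to exclude glasshouse contaminants.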